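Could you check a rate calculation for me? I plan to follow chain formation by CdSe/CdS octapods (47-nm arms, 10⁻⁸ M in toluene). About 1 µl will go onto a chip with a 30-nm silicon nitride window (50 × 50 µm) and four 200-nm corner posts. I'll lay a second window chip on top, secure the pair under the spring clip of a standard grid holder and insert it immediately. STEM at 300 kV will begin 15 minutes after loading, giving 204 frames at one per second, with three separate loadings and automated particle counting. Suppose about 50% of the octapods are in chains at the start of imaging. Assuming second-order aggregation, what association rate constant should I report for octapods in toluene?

The arithmetic needs a known concentration and a known time in liquid. Taking the loss of single octapods as −dC/dt = kC², half conversion at 900 seconds gives k = 1/(10⁻⁸ M × 900 s), or about 1 × 10⁵ M⁻¹ s⁻¹. That assumes the toluene stays between the chips for those 15 minutes.

Nothing in your assembly keeps it there. The corner posts leave the gap open at the sides, and a spring clip makes no vacuum seal. For chips a few millimetres wide, a 200-nm gap holds only about a nanolitre, so almost all of your drop is squeezed out. The remainder, with a vapour pressure of roughly 30 mbar, is exposed to the microscope vacuum. The narrow gap slows its escape, but my rough estimate for drying is seconds to a few minutes, whereas you need over 18 minutes.

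As the film retreats, it concentrates the octapods and pulls them together by capillary forces. You will most likely record 204 frames of a stationary, dry deposit, with chains that formed during drying or were already in the stock. All three loadings could agree and still reflect this.

I would therefore report no rate constant from this experiment. Use a sealed liquid cell with toluene-compatible seals, and confirm that liquid remains by particle motion or an energy-loss thickness measurement. Then fit a time course that includes the starting chain fraction, ideally checking it against light scattering in a capped cuvette, since the windows can also alter the kinetics.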